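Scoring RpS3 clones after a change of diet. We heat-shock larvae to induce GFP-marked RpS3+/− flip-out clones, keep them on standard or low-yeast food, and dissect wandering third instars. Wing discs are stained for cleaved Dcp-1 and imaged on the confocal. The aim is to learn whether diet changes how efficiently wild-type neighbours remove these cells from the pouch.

1. Sex the larvae before dissection, and keep one sex or analyse each apart. Minute cells cover much less of the pouch in males, so a dish with extra females can look rescued whatever it was fed.
2. Put standard-food controls of that sex through every heat shock, because coverage shifts between batches.
3. Divide GFP area by pouch area for each disc, and compare diets within sex and batch.
4. Image down to the basal surface, where dying cells collect. Score the Dcp-1-positive fraction of loser cells within 8 µm of wild-type cells, and separately in clone centres. Border death shows no detectable sex difference and measures killing more directly than area does.
5. Read the two measures together. Reduced coverage with unchanged border death suggests altered growth, and death can fall without coverage rising.

The evidence for the sex gap comes from one laboratory, and its cause is unknown. Measure it in brothers and sisters from one vial, and do not describe it as stronger competition in males.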